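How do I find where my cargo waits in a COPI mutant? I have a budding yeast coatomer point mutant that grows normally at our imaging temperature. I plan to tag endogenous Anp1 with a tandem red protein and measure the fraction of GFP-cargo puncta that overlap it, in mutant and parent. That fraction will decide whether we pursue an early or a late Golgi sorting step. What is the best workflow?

First establish that your cis reference behaves comparably in both strains. If Anp1 fades from the mutant's cisternae, cargo still sitting there will score as having left, and you could pursue the wrong step.

The precedent is ecm9Δ, which also grows normally. Anp1 and Mnn9 are hard to tag there with 3×mCherry and are reduced in purified Golgi. That rests on failed constructions and a single purification approach, and your allele is an open case.

Tag ANP1 and a tolerant locus such as SEC7 in parent and mutant in one session. If the control fails as well, fix the transformation. If only mutant ANP1 fails, try another protein or tag. That failure alone doesn't show lethality, which would need tetrads.

With strains in hand, compare total and punctate red signal under identical settings. A dimmer or more dispersed reference makes your overlap score unreliable. Then repeat with a cis marker that isn't a glycosyltransferase, because related enzymes may drop together. It too could depend on recycling, so agreement is supporting evidence. Choose which sorting step to pursue only when the two references agree.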